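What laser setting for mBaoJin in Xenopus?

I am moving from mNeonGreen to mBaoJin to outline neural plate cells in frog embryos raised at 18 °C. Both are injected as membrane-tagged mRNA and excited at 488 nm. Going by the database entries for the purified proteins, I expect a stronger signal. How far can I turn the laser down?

**Best answer:** You may have to turn it up. Database values ignore how much working protein embryos accumulate, and even cautious estimates can understate power twofold. In day-old zebrafish with membrane-targeted, codon-optimised mRNA, mBaoJin is dimmer than mNeonGreen, StayGold-E138D is about half as bright, and mStayGold merely ties. What you gain is photostability.

Frogs may rank them differently, so measure it. Co-inject each matched construct with equally tagged mScarlet3 mRNA and image at identical settings. Divide mBaoJin's mean background-subtracted green/red ratio by mNeonGreen's, then divide your current power by that number, staying below saturation.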